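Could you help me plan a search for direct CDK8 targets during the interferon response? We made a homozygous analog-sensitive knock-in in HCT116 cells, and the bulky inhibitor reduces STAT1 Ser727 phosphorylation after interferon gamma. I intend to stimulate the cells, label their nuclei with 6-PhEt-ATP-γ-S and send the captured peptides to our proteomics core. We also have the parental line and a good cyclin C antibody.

Add more CDK8-AS to that line before you harvest anything. Your STAT1 result shows that the kinase can be blocked, but its labeling may still be too weak to reveal even familiar substrates. The cause could be low abundance or sites that already carry phosphate. Extra kinase can improve recovery severalfold, though evidence is limited and may not extend to CDK8. Step 5 checks this.

1. Express tagged CDK8-AS in the knock-in. Verify higher levels by immunoblot, then immunoprecipitate the tag and probe for cyclin C. Continue only when both checks pass.
2. Grow enough for two or more replicates, each providing about 1 mg of nuclear protein. Include two negative controls: parental nuclei given analog, and overexpressing nuclei given normal ATP.
3. After stimulation, swell cells on ice for 15 minutes in 10 mM HEPES pH 7.4, 10 mM KCl and 2 mM MgCl₂ with protease inhibitors. Dounce, spin through 30% sucrose for 10 minutes at 1,000 × g, and wash three times.
4. Suspend nuclei in 2 mL of this buffer plus 0.5 mM MnCl₂ and 100 µM 6-PhEt-ATP-γ-S, omitting competing ATP and GTP. Rotate at 30°C for two hours and pellet.
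5. Treat aliquots with p-nitrobenzyl mesylate and blot for thiophosphate ester, including the controls and the original knock-in. Submit samples only if added kinase clearly strengthens the specific signal.
6. Accept sites shared by all experimental replicates, rejecting any that occur in a control. Look for known targets such as STAT1.
7. Since overexpression can create artificial targets, compare your list with phosphoproteomics after inhibition at native kinase levels. Try a dual CDK8/19 inhibitor too, because CDK19 can mask a response.
8. Test your priority candidates with purified kinase, and do not rule out a protein because it went undetected.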